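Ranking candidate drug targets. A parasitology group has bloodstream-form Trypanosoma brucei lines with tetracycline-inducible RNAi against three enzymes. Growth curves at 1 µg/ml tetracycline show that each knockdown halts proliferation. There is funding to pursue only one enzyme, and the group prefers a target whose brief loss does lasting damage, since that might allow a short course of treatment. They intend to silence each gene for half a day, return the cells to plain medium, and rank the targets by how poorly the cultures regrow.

Before ranking anything, find the lowest doxycycline concentration that fully arrests each line. Carryover from the routine tetracycline dose could prolong silencing, so a target might win merely because its line responds to traces of inducer.

In medium with tetracycline-free serum, bracket 300 pg/ml using 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml. Accept the smallest dose that reproduces the fully induced curve in all repeats. Although potent, doxycycline at such levels can be removed well enough for recovery. Tetracycline requires around 2 ng/ml and is said to be less reproducible. This guidance rests on a single VSG line, hence the separate titrations.

Induce about 3×10^5 cells per ml for 12 hours, pellet, wash in 20 ml of medium, and resuspend with selection drugs alone. Monitor growth and mRNA for three days or longer. At washout, plate tenfold dilutions and calculate cloning efficiency as −ln(fraction of empty wells)/cells per well. Rank targets by this value relative to washed, uninduced controls, after confirming that regrown cultures still arrest in 1 µg/ml tetracycline.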